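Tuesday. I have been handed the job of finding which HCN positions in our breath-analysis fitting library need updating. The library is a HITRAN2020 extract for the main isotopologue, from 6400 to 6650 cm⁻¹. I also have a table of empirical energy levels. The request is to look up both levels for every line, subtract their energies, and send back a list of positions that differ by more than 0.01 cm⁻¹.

My lookup would get upper J from the branch letter. If that letter is wrong, I will fetch a neighbouring level, about 30 cm⁻¹ away at J = 10, and recommend moving a perfectly good line. That could affect much of the file, so I need to establish each line's identity first.

I can still rely on lower state, position and intensity. I will find the parent list through the reference codes and match fully assigned lines on those alone, requiring the same lower state, 0.005 cm⁻¹ agreement and intensities within twofold under common conventions. Changing the tolerances should leave the pairs alone.

Then I will count conflicting upper labels, as the evidence is too narrow to predict my rate. For each conflict, whichever allowed empirical level reproduces E″ + ν decides the branch and parity. I will keep the old values and check my parser against raw records.

Only then will I run the requested lookup, without a window. Purely calculated positions may still miss by a few cm⁻¹, and those do need updating. I will send separate lists of changed labels, poor positions and unmatched lines.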